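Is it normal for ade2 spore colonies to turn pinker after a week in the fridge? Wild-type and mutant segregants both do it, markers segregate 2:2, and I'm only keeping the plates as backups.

Yes, that's completely normal. Cells with ade2 accumulate a red pigment once they use up the adenine in the plate, and the color keeps deepening during storage, even at 4°C. Since both genotypes do it and your markers segregate 2:2, there's nothing to fix.

Wrapped in Parafilm and stored upside down, the plates will be fine for a month or two. For any segregants you'd hate to lose, freeze a fresh culture in 15% glycerol at minus 80°C.

When you restreak, pick a typical pink colony, because occasional white ones are often petites or carry another adenine pathway mutation. If you later want to image these strains, add about 40 to 100 mg/L adenine to the medium, as the pigment is fluorescent.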